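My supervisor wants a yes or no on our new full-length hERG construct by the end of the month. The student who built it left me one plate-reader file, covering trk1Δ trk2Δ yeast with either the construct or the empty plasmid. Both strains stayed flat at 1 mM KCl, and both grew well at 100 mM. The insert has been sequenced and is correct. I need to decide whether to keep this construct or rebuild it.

Working hERG lowers this yeast's potassium requirement only a little, so its benefit shows just below the level where the empty plasmid permits growth. That usually means about 5–10 mM KCl. The file skips this range, and a functional construct would be expected to give exactly these curves.

Before rebuilding anything, I will compare both strains at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. Cells pregrown at 100 mM will be washed thoroughly and seeded at OD 0.05 in our inducing medium, held at pH 6.0 with a potassium-free buffer. I will follow them for four to five days at room temperature.

Each rate is the slope of ln(blank-corrected OD) over time. I want the concentration where construct minus empty plasmid is greatest, holds up on repetition and leaves the control essentially flat. Finding one means the construct stays. Rescue has been inconsistent across laboratories, so I must see that window in our own strain, and its absence would not by itself prove the channel dead.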